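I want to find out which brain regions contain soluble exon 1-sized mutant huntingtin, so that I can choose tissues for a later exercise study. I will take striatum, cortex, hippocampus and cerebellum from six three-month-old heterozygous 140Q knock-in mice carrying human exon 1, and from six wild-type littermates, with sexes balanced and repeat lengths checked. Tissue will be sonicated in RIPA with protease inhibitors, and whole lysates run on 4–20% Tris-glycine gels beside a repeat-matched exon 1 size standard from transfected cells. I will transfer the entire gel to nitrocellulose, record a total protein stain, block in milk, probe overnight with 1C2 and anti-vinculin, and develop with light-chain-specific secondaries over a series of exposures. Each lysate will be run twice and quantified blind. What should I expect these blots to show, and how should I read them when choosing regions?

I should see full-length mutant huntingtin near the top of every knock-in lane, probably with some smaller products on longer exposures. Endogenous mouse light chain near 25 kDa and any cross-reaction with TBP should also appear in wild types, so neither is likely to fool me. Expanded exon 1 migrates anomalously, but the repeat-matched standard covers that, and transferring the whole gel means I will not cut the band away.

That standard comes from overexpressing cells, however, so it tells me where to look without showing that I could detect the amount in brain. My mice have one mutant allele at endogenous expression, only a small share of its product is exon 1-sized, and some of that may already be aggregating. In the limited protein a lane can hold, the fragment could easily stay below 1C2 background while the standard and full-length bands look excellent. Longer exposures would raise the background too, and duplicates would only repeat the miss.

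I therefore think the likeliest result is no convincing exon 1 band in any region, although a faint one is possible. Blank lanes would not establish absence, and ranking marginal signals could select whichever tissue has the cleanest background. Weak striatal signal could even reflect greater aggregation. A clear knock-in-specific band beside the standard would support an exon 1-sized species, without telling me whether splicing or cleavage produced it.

Scarcity is only one reason for a blank, though. Could the antibody fail on this particular form even when enough is present? The long repeat suggests that 1C2 should bind, and the exception rests only on limited experimental evidence from knock-in brain. On direct blots, 1C2 can miss the exon 1-sized species while showing larger ones, whereas mEM48 can reveal it without enrichment. A conformation that hides the epitope is a suggested cause, but is unproven.

I will therefore keep the whole lysates and nitrocellulose and probe with mEM48, starting at 1:50. Results differ between laboratories, so I will first titrate it on knock-in and wild-type lysates beside the standard, with a duplicate strip in 1C2.

I expect a modest band aligned with the standard, roughly 50 kDa on these gels, and absent from wild types. Regions where it recurs across mice at a measurable level will go into the exercise study. Blank regions will remain unresolved, and weak striatal signal may still reflect aggregation.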